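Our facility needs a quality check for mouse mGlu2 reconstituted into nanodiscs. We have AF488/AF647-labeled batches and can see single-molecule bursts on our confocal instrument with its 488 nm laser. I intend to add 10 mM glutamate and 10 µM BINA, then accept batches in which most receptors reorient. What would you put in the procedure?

Specify 1 µM BINA as the starting dose and keep the glutamate. Ten micromolar suits green-excited donors, but under your blue laser BINA produces background that could make good batches look poor. Subtraction will not retrieve buried bursts. The lower dose should leave them detectable while fully reorienting the receptor. That guidance comes from one setup, and nanodiscs may change the dose needed. Before adopting it, confirm that a receptor-free ligand blank falls well below your burst threshold, and that green-excited nanodisc samples reach the same reoriented fraction at both doses.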